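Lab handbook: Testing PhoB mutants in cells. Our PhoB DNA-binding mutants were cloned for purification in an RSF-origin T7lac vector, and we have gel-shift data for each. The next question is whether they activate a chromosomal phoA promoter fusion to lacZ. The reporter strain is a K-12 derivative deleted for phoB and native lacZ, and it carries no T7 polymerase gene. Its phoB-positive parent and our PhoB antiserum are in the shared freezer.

1. Put the purification plasmids straight into the reporter strain. Even without T7 polymerase, such plasmids can respond to IPTG and exceed a scarce regulator's native level. Recloning first may waste a week.
2. Grow cultures in assay medium with 0, 3, 5, 10 and 15 µM IPTG, plus 100 and 1000 µM. The low doses matter most, because a standard induction could overshoot.
3. Collect at one fixed density and immunoblot every mutant alongside the parent, normalizing to total protein. Mutations can lower abundance, which would otherwise look like weak activation.
4. Assign each mutant the dose that matches the wild-type construct's band, because equal IPTG need not give equal protein. Compare only those you can match.
5. Measure β-galactosidase with empty vector at each dose. This reveals effects of IPTG itself and gives the PhoB-free baseline that omitting inducer cannot guarantee.
6. Reclone under a host promoter if bands are absent or flat, since this behavior is not established across vectors and strains. For an off state or native levels, use a tightly regulated low-copy or chromosomal construct.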